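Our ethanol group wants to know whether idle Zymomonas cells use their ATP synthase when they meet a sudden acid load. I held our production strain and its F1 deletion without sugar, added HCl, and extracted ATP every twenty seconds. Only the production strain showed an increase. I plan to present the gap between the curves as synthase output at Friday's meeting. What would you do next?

That gap could overstate synthase output, because your starved mutant may barely make ATP by fermentation either. Even cells lacking FO can show an acid-induced rise when their metabolism works.

Before quoting a number, starve the parent alongside both F1 and FO deletions. Pulse separate portions of each with 5 mM glucose, HCl or mock solution, and correct biomass-normalized ATP changes for the mock. A mutant becomes acceptable background only by responding to sugar like the parent. Its acid gap then gives a provisional estimate. Without such a mutant, leave the contribution unquantified.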